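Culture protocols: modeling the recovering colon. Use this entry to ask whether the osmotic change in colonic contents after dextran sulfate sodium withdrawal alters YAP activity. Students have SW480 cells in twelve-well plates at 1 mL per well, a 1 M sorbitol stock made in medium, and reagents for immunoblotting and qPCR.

1. Add 111 µL of stock for 0.1 M, matching the colon's roughly 100 mOsm/kg rise. Give controls equal plain medium.
2. Lyse at 20 minutes. Expect reduced YAP phosphorylation, which needs OXSR1 but apparently not NLK, and confirm CTGF induction in parallel wells.
3. Never boost the dose to strengthen a weak signal. The customary 0.2 M or more raises phosphorylation, modeling the opposite response.
4. Check 0, 0.05, 0.1, 0.2 and 0.4 M in your cells, because evidence is thin and labs disagree.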